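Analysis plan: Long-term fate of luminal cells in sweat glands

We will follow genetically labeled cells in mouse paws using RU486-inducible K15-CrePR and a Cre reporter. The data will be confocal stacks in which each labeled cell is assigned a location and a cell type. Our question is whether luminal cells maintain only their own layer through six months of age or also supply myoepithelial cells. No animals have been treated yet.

The primary analysis will use mice given daily RU486 on postnatal days 5–9 (P5–P9) and then aged without further treatment. Induction age matters most because K15 appears less selective in mature glands. Even a short adult course marks long-lived myoepithelial cells, which would resemble luminal descendants at the endpoint.

At P22, we will identify luminal cells by K8 and myoepithelial cells by smooth muscle actin. For each mouse, we will calculate:

Off-target fraction = labeled myoepithelial cells / all labeled coil cells.

Tracing will continue if this is near zero and luminal labeling clearly exceeds vehicle levels. Failing that, we will reduce the early dose or validate a different driver.

At P180, we will score coil, duct and epidermis separately in induced littermates and in age-matched vehicle controls from separately housed litters. A fate change will be considered only if myoepithelial labeling exceeds what baseline contamination and leak could explain.

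Evidence for the age effect varies among laboratories. We will test it in an adult-induced pilot with the same reporter, expecting label in both layers.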